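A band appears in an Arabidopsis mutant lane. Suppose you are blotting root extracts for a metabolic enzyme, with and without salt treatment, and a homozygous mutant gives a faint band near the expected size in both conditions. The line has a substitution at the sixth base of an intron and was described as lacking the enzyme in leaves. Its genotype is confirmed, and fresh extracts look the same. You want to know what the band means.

The band could be either the enzyme or a cross-reacting protein, and a comparison with wild type alone cannot tell you which. The leaf result shows only that one assay detected nothing in that tissue. Many splice mutants are effectively null, but a mouse donor-site mutant reported blank in macrophages can show protein in embryonic fibroblasts, probably because the site still allows some usable message. Treat the same outcome as a possibility to test in your roots.

Grow the mutant with wild type and a validated null, preferably a deletion. Run untreated and salt-treated root extracts on one gel, including a wild-type dilution series. Detect total enzyme with an antibody directed outside any skipped exons.

If the null also has the band, suspect the antibody and replace it. If the band now appears only in wild type, check that this blot is as sensitive as your earlier ones before accepting the mutant and stating a detection limit. If it persists in the mutant but is missing from the null, regard the allele as leaky, though its product may be neither complete nor active. In that case, move every experiment requiring enzyme-free roots to the null.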